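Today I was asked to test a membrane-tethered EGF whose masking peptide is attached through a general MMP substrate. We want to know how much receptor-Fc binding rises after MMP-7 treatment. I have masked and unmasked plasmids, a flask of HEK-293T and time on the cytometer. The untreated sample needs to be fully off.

Most people would transfect these cells and add marimastat for insurance. But HEK-293T expresses MMP-2, -11, -15, -16 and -17, which could unmask nearly all my EGF, and the drug only reduces that. Reports from other labs are mixed, so I'll first compare a length-matched 3C linker. If only the MMP construct binds untreated, I'll move to a sequence-verified knockout of all five genes. There, expression-normalized leak, (undigested − mock)/(unmasked − mock), should fall to the 3C level, and digestion should restore binding.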